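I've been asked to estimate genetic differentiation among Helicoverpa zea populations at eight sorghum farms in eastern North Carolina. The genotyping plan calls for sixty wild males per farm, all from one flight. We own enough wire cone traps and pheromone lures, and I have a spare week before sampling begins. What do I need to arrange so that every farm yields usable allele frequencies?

Most people would put the cones out as they are and add nights if numbers fell short. My flight won't wait, though, and bare wire would cost me moths. Males steer by sight as well as scent after dark, and white cheesecloth raises a cone's catch along sorghum here.

The multiplier might be about 1.4, 1.8 or five, with no settled explanation for the spread. Budgeting on five could leave me with half-empty plates, so I'll schedule cautiously.

The spare week goes to checking. I'll get dyed, fixed cloth, wash it without detergent, and cover the cone and collector together. Each of two blocks gets a white, a yellow and a bare trap, spaced at 20 m. Over six nights I'll shift positions every night, trade lures around, and compare each type's fraction of the nightly total. That matters especially if moths are scarce, where the benefit is unproven.

I'll equip all eight farms with a wrap that stays ahead of bare wire, and sample with bare cones if neither manages it.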